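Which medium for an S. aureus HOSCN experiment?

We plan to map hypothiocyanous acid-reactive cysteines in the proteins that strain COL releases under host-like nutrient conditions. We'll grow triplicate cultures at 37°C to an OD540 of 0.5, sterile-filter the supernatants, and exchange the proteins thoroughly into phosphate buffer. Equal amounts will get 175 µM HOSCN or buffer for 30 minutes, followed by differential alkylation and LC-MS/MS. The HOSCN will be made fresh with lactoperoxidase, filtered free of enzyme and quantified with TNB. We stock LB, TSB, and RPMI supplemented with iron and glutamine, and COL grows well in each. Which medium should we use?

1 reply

The usual worry when choosing a medium for HOSCN work is that its components consume the oxidant. Rich broths contain poorly defined reducing material, and even RPMI contains a little glutathione. In your design, though, HOSCN only meets the proteins after thorough exchange into phosphate buffer. Small scavengers will be gone, so the choice should turn on which medium produces the relevant proteins.

On that score, RPMI has the advantage, with defined amino acids, glucose and salts that resemble host fluids more closely than a digest of casein, soy or yeast does. It also contributes no peptone or yeast extract material to your protein assay and spectra. The added iron will probably dampen the Fur-regulated starvation response, so you may see less of the Isd proteins than under iron restriction. That defines the condition you are modelling, but neither LB nor TSB would improve on it.

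Yield could argue for TSB, because an OD540 of 0.5 is fairly early for many secreted proteins and COL has relatively weak agr activity. However, you already know the strain grows well in RPMI, the exchange step can also concentrate the sample, and you are comparing equal protein amounts. A more abundant secretome from rich broth would answer a different question.

Finally, cysteines can oxidise during aerobic culture, and the cystine in RPMI could form mixed disulfides with some exposed thiols. Those sites would already be blocked in both arms, so your buffer control and differential alkylation keep them from being credited to HOSCN. Extracellular host fluids are also oxidising and contain cystine, which makes the thiols that remain available a reasonable set to map.

Use the RPMI supplemented with iron and glutamine, and keep the rest of the protocol as you have written it. I am confident it is the best of your three options for this aim, and nothing here calls for a preliminary comparison of media.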